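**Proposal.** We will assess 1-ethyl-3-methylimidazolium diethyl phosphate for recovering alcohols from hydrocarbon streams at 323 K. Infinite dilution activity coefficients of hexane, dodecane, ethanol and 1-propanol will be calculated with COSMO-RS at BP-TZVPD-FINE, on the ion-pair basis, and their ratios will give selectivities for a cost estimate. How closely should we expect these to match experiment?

**Review.** The proposal applies a single high setting to two chemically unlike groups, as though its quality carried over to everything calculated. When a detailed calculation feeds a rougher model, the rougher part can govern the error. Each setting then has its own biases, which may differ between groups and so fail to cancel in a ratio.

This is probably why, in pyrrolidinium and morpholinium diethyl phosphates, FINE can do well for alcohols, ketones and ethers while overestimating alkanes roughly tenfold. Your liquid has the same anion but another cation, so I can offer only a suspicion. I would expect reasonable alcohol values and inflated alkane values, especially for dodecane. The selectivities would then be too high and the process would look too cheap.

Please select the level separately for each family. As a starting assumption, keep FINE for the alcohols and use the inexpensive BP-SVP-AM1 for the alkanes. In the related liquids it comes closest for hydrocarbons, while remaining low, and BP-TZVP falls further short. Prepare its inputs from AM1 geometries and BP/SVP COSMO single points.

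Results from other groups are mixed, which is another reason to check. Obtain measured values for both families in your liquid, run all three levels, and compare the root mean square of ln(predicted/measured) within each family. That should show whether the ordering carries over, before any selectivity enters the costing.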